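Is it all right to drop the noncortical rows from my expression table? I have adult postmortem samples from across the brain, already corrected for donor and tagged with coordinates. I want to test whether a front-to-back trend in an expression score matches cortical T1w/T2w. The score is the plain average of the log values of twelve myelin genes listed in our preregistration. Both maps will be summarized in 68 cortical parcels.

Most people would select cortex, average by parcel and correlate the maps, and that is right here. Dropping other structures can hurt when you learn gene weights by partial least squares against coordinates, because contrasts between structures help determine those weights. Your twelve genes and their equal weights are already fixed, so noncortical rows cannot change any cortical score.

Go ahead and filter, calculate the score, and correlate it with T1w/T2w over the 68 parcels. Use a spin test and a coordinates-only baseline, as smooth maps can match through location alone.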